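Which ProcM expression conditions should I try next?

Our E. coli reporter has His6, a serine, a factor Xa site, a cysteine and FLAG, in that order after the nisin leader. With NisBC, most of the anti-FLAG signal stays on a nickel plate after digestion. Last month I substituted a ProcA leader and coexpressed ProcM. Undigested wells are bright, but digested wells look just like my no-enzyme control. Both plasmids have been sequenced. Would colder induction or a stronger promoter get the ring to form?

Before tuning expression, make the same construct with HA in place of FLAG. The leader recruits ProcM, but the peptide it must then work on includes your tags. FLAG puts a highly charged, acidic patch beside the ring, and a core that NisBC handles well can go uncyclized with ProcM. ProcM's tolerance of varied natural cores need not extend to tags. The more neutral HA can restore cyclization, whereas extra enzyme may do little for an unsuitable substrate.

Keep His6 and run both versions together, each with and without ProcM. Capture on nickel, detect the other tag, and calculate percent resistance as 100 × digested signal / mock-digested signal. If HA rises above background, check that changing either ring residue to alanine removes the protection.

If both fail, give ProcM a natural substrate and look for a loss of 18 Da per dehydration. Confirm rings by fragmentation, since closure leaves mass unchanged.

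The evidence for this swap is narrow, and charge is only the suspected cause, so let your paired constructs decide.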